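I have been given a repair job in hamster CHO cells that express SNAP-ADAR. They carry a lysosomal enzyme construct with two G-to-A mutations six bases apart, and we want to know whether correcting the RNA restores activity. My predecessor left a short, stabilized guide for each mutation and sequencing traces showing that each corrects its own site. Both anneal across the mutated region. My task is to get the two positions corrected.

My first thought was to design one guide for both mutations, but that means fresh validation and assumes the existing guides block each other. Although chemically durable, they probably visit the RNA only briefly, while their corrections persist. I will simply co-transfect them, each at its working dose.

I cannot assume this sparsely tested behavior holds in CHO cells. I will compare each site's G/(A+G) against dose-matched wells where the other guide is swapped for a distant one that recruits SNAP-ADAR. Redesign or staggering can wait for a loss unique to the overlapping pair.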